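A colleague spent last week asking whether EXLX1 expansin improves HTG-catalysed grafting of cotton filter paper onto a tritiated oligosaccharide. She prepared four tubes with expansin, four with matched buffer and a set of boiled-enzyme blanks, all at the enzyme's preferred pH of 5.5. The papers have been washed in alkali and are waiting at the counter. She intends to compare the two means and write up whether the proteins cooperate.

A verdict of "no cooperation" from these tubes would mistake one pH for the whole picture. HTG's optimum is just where EXLX1 stimulation can fade into the noise. Expect more at pH 6–6.8 and most around 4.5. HTG might loosen cellulose adequately by itself at its optimum, although that explanation is untested.

Her controls are sensible, but extra replicates at 5.5 would not repair the design. She should repeat both treatments at pH 4.5, 5.5, 6.0 and 6.8, in triplicate or better, measuring pH in scaled-up mock mixtures. A pilot should establish linear incorporation at each value. She should then give blank-corrected rates as both a ratio and a difference for every pH, so that a low baseline cannot make a trivial gain look impressive.

Any stimulation should increase with expansin dose, withstand excess serum albumin and vanish on a soluble substrate, while expansin alone should make no product. The expected pattern has only modest support, and even a clear result would not establish cooperation in living walls.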